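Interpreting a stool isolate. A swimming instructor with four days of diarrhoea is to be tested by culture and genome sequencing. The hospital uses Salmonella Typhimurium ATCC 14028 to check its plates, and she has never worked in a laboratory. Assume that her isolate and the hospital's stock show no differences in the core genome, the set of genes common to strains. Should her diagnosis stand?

Her diagnosis stands provisionally. In this lineage, patients without known laboratory links often yield exact matches, probably because descendants of the control occur outside laboratories. Identity alone therefore cannot establish contamination.

Check whether specimen and control were handled together, take an exposure history and look for acquired genes. Above all, have fresh stool cultured in a laboratory without the strain, since resequencing would preserve any earlier contamination. Regrowth confirmed by sequencing shows real presence, while a negative may mean shedding has stopped. Withdraw the case only on independent evidence of contamination.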